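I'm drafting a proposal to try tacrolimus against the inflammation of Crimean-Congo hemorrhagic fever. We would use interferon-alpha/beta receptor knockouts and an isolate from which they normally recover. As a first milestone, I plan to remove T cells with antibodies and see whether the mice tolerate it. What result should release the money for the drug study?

Most people would deplete CD4 and CD8 cells together and proceed if survival held up. Yet in this model, double depletion can spare mice when either single depletion kills most, and tacrolimus may mimic neither condition.

Include both single depletions beside the combined and isotype groups from the outset. Labs get differing results, so find out which pattern yours gives. Track weight and survivors' day 21 viral RNA too, because both reveal harm from double depletion.

Release the money only if confidence intervals exclude meaningful harm to survival, recovery and clearance across the depleted groups.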